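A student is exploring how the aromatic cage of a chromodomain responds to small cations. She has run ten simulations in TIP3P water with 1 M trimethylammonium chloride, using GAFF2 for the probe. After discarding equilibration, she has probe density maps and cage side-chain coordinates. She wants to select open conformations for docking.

1. How do these data arise? Freely diffusing probes enter the cage and stabilise its open arrangements, so sampling depends on how many remain available.

2. When would the probes need extra repulsion? Aromatic probes near 1 M can π-stack even when charged, which calls for repulsive dummy atoms at their ring centres. Trimethylammonium has no aromatic ring and cannot π-stack.

3. How should she proceed? She should use her trajectories as they are, cluster on cage side-chain RMSD, inspect minor clusters for open pockets, and test those by docking known ligands.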